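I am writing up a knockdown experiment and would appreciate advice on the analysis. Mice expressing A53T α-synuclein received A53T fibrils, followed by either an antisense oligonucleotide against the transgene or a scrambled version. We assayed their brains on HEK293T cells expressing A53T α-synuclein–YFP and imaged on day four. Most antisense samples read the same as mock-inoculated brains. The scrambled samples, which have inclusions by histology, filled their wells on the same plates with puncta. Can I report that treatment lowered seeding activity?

Yes, the straightforward reading is appropriate, subject to the routine checks below.

A blank result from a sequence-matched reporter is misleading when that reporter cannot propagate the seeds the model produces. This can happen with E46K fibrils in E46K mice, possibly because the aggregates grow more slowly than the cells divide, and it is addressed by adding A53T to the E46K reporter. Its signature is aggregate-rich brain that gives no signal. Your scrambled group shows that brain-derived seeds from this very model propagate well in your cells. You have no need for another reporter.

First, calculate total aggregate fluorescence divided by cell count for every well. Confirm that the groups received equal amounts of extract and have similar cell counts, so that loading or toxicity does not explain the difference.

Second, average replicate wells to obtain one value per mouse. Express these relative to the mock-inoculated brains on the same plate, and compare antisense with scrambled animals, giving the effect size and its confidence interval. Include the treated mice that remained positive.

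Third, complete the usual tissue measurements on the treated group, with staining for phosphorylated α-synuclein and a blot for insoluble total α-synuclein. These show whether aggregate burden fell along with seeding. Do not discard a positive cell result merely because the mouse looked healthy or lacked inclusions, since seeding can occur without either.

Fourth, make sure the positive wells do not reflect the fibrils you injected. Take the injected mass, multiply by the share of the brain that went into one well, and divide by the volume in that well. The concentration should be comfortably under your detection limit from titrated fibrils.

Then report that treatment lowered seeding activity, in most animals to below the assay's detection limit. That wording leaves room for small amounts of seed that the cells cannot register.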